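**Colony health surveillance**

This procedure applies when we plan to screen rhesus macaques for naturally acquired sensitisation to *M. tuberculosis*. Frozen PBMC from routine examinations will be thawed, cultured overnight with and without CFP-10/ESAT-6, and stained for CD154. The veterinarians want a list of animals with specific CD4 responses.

1. Also stain IFN-γ, TNF and IL-2, and score cells expressing any of them. In human adolescents' thawed PBMC, these rise on interferon-gamma release assay conversion, while subtracted CD154 is common beforehand and doesn't rise significantly.
2. Demand at least threefold background and a MIMOSA mixture-model false discovery rate of at most 0.01, because subtraction ignores counting noise.
3. Check CD154 in release-assay-negative and release-assay-positive macaques, because labs' findings conflict and the human pattern may not transfer.
4. Until CD154 separates those groups, compile the list from cytokines.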